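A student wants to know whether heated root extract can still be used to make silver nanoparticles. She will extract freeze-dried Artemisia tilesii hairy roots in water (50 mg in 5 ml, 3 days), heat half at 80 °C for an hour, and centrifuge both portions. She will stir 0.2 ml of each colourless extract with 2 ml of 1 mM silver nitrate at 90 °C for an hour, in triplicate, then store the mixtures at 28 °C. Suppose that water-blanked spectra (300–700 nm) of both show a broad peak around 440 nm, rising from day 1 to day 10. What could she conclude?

I first want to know whether anything besides silver particles could give that band. Silver nitrate absorbs weakly near 300 nm and essentially not at all at 440 nm. The extract is colourless and is diluted elevenfold, so its initial contribution must be tiny, even against a water blank. Heating or oxidation could brown it, but that usually produces a tail falling from the ultraviolet, which would not explain a distinct, growing peak at 440 nm.

Next I check whether there is enough reductant. Each mixture contains 2 µmol of silver, about 0.9 mM, and extract from 2 mg of root. If phenolics make up roughly 1% of that mass, I have around 0.1 µmol, with each molecule donating two or more electrons, plus slower reductants such as sugars. Silver plasmon absorption is roughly 10,000 per molar per centimetre on a silver-atom basis, so reducing just a tenth of the silver could give an absorbance near one. The reductant may run out before the silver does, but there is ample capacity for a clear peak. Slow reduction and particle growth during storage would explain its rise over ten days.

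I also notice that both portions spend an hour at 90 °C during synthesis, which is harsher than the 80 °C pretreatment. Anything destroyed by the pretreatment could therefore be lost from both. That limits claims about enzymes or about heat having no effect, but her question is only whether heated extract still works.

I would conclude that it does. The band is good evidence that both extracts produce silver nanoparticles under these conditions, with development continuing during storage, so enough reducing and stabilising activity survives an hour at 80 °C. The spectra alone would not establish equal yields or particle sizes, or identify the compounds responsible.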